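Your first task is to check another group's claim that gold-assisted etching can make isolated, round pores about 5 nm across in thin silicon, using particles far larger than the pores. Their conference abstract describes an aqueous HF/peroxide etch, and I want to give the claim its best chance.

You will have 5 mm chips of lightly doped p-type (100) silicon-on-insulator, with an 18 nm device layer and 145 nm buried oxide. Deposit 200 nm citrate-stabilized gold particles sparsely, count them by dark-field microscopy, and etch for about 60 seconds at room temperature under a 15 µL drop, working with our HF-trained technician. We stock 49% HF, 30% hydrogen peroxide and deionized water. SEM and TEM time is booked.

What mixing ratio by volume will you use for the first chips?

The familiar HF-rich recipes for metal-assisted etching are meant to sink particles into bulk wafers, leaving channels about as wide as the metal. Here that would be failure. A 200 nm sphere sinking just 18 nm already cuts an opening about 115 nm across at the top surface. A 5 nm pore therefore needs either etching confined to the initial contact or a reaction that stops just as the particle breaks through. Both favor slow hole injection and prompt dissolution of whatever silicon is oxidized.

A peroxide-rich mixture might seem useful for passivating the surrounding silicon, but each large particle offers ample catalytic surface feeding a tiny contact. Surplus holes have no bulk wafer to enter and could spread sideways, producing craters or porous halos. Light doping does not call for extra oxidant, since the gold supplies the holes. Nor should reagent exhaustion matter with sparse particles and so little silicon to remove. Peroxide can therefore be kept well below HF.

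How far below depends on what the particle does once it reaches the buried oxide. Its downward path is closed, but it still touches silicon at the rim and still has oxidant, so it could spend the rest of the minute etching sideways. A high HF fraction does not obviously prevent that.

Reasoning cannot establish that the particle moves, or at what concentration it stops. Those facts are experimental findings on such films. Even at about 0.15 M peroxide in concentrated HF, large gold particles travel laterally and cut narrow slits up to micrometers long. Round pores form near 20 mM, where the particles detach. That boundary is known only roughly and at one HF strength, so the acid should stay concentrated. The resulting oxide undercut is typically a few hundred nanometers wide and usefully marks each pore.

The first chips should receive water, 49% HF and 30% peroxide at 160:320:1 by volume, freshly mixed by the technician. With stocks of about 29 M and 9.8 M, that gives 19 M HF and 20 mM peroxide. SEM fields several micrometers wide should be surveyed on the first chip before diameters are measured by TEM. If slits appear, the peroxide should be halved at fixed HF.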